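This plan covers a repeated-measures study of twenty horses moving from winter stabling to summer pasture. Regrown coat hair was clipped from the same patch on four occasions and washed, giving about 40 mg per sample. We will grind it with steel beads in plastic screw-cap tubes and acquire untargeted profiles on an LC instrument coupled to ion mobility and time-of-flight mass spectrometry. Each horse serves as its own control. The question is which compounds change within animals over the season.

The key requirement is that extraction solvent never enters a used grinding tube. Beads abrade even high-quality plastic, which then releases contaminants into methanol. Extracting in place would conserve hair but could suppress its signals. Suppression happens in the ion source, so mobility separation, pairing within horses and blank filtering cannot undo it. Lost powder, however, is easily accounted for with a balance.

1. We will rinse grinding tubes three times with methanol before use, wash beads three times each with water and isopropanol, and dry everything fully.
2. Hair will be vacuum-dried to constant mass, for about five hours, because hidden moisture distorts weights.
3. Short snippets will be ground dry with three beads for about 30 seconds. We will adopt the shortest time at which blank-filtered feature counts plateau.
4. **The dry powder will be poured into a clean, tared tube and weighed.** Beads and clinging residue will stay behind, with no scraping or rinsing.
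5. The weighed powder will receive 1 mL of methanol and one hour of sonication in an ice bath.
6. After centrifuging until clear, we will evaporate a fixed volume of supernatant in a fresh tube under vacuum at room temperature.
7. Residues will be redissolved in 100 µL of 1:1 acetonitrile and water and placed in glass inserts. A pooled extract will identify the injection volume giving the most features with little saturation.
8. Blanks will undergo every stage, including grinding and a mock transfer. Features below three times their blank intensity will be dropped.
9. Comparisons within horses will use intensity divided by transferred powder mass, since starting mass ignores unequal losses.

Support for the tube change is narrow, so we will first compare feature counts and total signal between transfer blanks and blanks extracted in their grinding tubes. We will also search the horse profiles for polymer series, because empty tubes may wear differently and plastic fragments may accompany the powder.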